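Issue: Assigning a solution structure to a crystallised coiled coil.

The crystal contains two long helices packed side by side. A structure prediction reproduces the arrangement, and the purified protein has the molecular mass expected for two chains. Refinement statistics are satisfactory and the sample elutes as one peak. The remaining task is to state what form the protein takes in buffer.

These observations also fit a compact dimer in which each chain turns back on itself. Mass only counts chains, while prediction and crystallisation may choose the same alternative among packings of similar energy.

To resolve this, check the masses of the native and crystallised sequences through a tenfold dilution. Record small-angle X-ray scattering with in-line size exclusion where a single species prevails.

Calculate the distance distribution and compare its maximum dimension with 1.5 Å times the residues per chain. Next, plot ln[qI(q)] against q², where I is intensity and q is the scattering vector. The cross-sectional radius is Rc = √(−2 × slope), taken from the linear portion with qRc below about 1.3.

Full length with Rc of 8–9 Å supports the crystal dimer. Half length with Rc of 10–14 Å in a highly helical protein suggests paired hairpins. Test complete models of both against the full profile.

These radii do not apply to globular proteins or mixtures. Evidence for such misleading agreement is thin and its frequency is unknown, so let your own protein's dimensions decide.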